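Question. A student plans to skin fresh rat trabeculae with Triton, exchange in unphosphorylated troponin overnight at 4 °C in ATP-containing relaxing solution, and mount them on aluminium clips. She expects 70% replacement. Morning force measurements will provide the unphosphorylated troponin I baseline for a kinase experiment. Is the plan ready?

Model answer. The plan includes a long hold during which enzymes are assumed idle. Any that remain active will turn starting material into product. In stored sediment samples, for example, microbes can keep making carbon dioxide despite a heavy dose of poison.

Here, retained kinases probably phosphorylate the incoming troponin despite the cold. Together with leftover native protein, this can leave troponin I near 0.9 mol Pi/mol, masking the test kinase's effect.

She therefore needs to dephosphorylate after exchange, immediately before measuring. She should remove ATP with rigor washes, change to EGTA-free buffer containing 1 mM MnCl₂, and add 3,000 units/mL lambda phosphatase for an hour at room temperature. She should then wash in relaxing solution and record promptly, checking by Phos-tag blot for less than 0.1 mol Pi/mol.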